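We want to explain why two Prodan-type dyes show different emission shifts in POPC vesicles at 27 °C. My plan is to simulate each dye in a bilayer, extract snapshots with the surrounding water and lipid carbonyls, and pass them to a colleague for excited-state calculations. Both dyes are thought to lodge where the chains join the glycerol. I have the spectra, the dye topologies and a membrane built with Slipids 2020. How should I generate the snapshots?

Before collecting any snapshots, check that your membrane puts the sn-1 ester deeper than the sn-2 ester. Your calculated shifts depend on the carbonyls and water around each dye. In POPC, Slipids 2020 improves headgroup and glycerol order but places the esters level and roughly quadruples the sn-1 order error. Area per lipid gives no warning, so I would start from the original release and proceed as follows.

1. Simulate dye-free POPC with each release at 300 K. Keep all settings the same, with Verlet lists, particle-mesh Ewald, dispersion corrections and both cutoffs at 1.4 nm.

2. Plot each ester's density and find its mean distance from the midplane. Require |z(sn-2)| − |z(sn-1)| to be positive beyond its block-averaged uncertainty. Coinciding profiles suggest wrong backbone conformations. The sn-1 terminal methyl should also be the deeper one.

3. Obtain S = ⟨3cos²θ − 1⟩/2 for every hydrogen, where θ is the angle between its C–H bond and the normal. Take mean absolute deviations from NMR for three separate regions: headgroup plus glycerol, sn-1 and sn-2. Pooling lets gains conceal losses.

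4. Look at C2 and C3 for hydrogens on one carbon that differ by more than 0.02. The update creates this splitting artificially in sn-1. Neither release gets the top of sn-2 quite right.

5. Compare head-to-head and Luzzati thicknesses with experimental values interpolated to 300 K. Luzzati thickness spans the points where water falls to half its bulk density.

6. Draw snapshots from the release that best describes the esters and upper chains. That will probably be the original, in which case report that glycerol contacts are less certain.

Support for this choice is limited to POPC at one temperature, and the ester offset is a structural expectation. Its effect on dyes is unknown, so send your colleague a smaller set from the other release and see whether the dyes' shifts keep their order.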